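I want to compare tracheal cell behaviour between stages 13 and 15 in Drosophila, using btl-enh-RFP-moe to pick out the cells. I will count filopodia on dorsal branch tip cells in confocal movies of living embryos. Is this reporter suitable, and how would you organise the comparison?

Yes, use it. This reporter misleads when RNA from sorted cells is taken as purely tracheal, since other tissues contribute too. You are filming whole embryos, where branch shape and position distinguish tip cells from anything else that glows.

Record the same segments at both stages with identical frame intervals and laser settings. Follow each branch from the dorsal trunk to its tip, and count filopodia using a fixed minimum length. Average the counts within each embryo, then compare stages with embryos as your replicates.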